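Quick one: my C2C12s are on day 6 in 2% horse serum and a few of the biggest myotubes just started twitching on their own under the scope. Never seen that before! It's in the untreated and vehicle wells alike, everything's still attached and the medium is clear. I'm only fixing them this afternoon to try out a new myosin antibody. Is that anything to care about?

No, that's normal. C2C12 myotubes often start twitching around day 6 as their contractile machinery matures, so you should have plenty of myosin for testing the antibody.

Go ahead and fix this afternoon. Just pipette gently down the side of the well, because the big, twitching ones peel off most easily.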